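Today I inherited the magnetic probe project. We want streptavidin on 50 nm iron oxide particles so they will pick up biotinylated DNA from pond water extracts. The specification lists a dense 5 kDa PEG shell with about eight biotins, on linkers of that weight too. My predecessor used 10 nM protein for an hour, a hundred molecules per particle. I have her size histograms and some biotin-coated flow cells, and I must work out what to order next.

The matching PEG weights worry me, because so few biotins could easily be screened by the chains around them. If association slows to 10²–10³ M⁻¹s⁻¹, then f = 1 − exp(−kCt) puts occupancy below 4% for 10 nM and 3,600 seconds. Most particles would have nothing on them, and her histograms would not tell me.

So the order should specify 3 kDa filler with 5 kDa biotin linkers. For the old stock, I will need micromolar protein.

I will add each kind slowly to stirred streptavidin at 10, 100, 1,000 and 10,000 nM, and use the plateau of the new coating as my reference. After washing and matching particle counts, I can measure initial capture in the flow cells, subtract a blocked channel, and check that delivery is not limiting. Mean loading is at most eight times the ratio of sample rate to reference rate. Calling that m, the empty fraction is at least exp(−m).

That assumes linear capture, and the slowdown is inferred for gold. A longer incubation will help show whether my iron oxide is also binding slowly.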